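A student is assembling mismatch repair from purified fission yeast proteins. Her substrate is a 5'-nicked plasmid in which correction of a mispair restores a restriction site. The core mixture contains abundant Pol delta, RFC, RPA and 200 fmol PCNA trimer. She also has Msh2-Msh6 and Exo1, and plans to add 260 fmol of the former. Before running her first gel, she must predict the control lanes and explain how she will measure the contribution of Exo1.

First divide moles of Msh2-Msh6 by moles of PCNA trimer, because this ratio can decide whether the no-nuclease lane is blank. Here it is 1.3.

Question 1: What pattern should she anticipate?

With budding yeast proteins, the core makes product by strand displacement. A slight excess of Msh2-Msh6 nearly eliminates it through PCNA interaction, with no need for mispair binding. Adding Exo1 or Rad27 then restores yield. Core product is recognizable because a flap slows one fragment, whereas mature repair gives both expected sizes.

Question 2: Which lane is the baseline for Exo1?

She should use core plus Msh2-Msh6, alongside core alone, core plus Exo1, and the complete reaction. Subtracting core alone would remove a signal that may no longer be present. She should report total cut DNA and mature product separately.

Question 3: Can she assume the same ratio works in fission yeast?

No, it is not established in other species. She should titrate Msh2-Msh6 without nuclease. If product disappears, she should add excess PCNA, which should bring it back if the same suppression operates.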